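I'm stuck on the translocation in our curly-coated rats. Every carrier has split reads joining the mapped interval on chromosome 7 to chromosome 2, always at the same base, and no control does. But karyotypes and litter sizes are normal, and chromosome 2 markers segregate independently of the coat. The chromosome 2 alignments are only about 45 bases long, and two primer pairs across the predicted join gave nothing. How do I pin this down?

You most likely have an insertion on chromosome 7, with chromosome 2 merely supplying the best match for its end. Only carriers produce those reads, and the match always ends at the same base, so an intact site can look like a breakpoint. A true translocation should link the coat to markers near the chromosome 2 breakpoint and would usually reduce litter size. Your PCRs probably failed because the chromosome 2 primers lie outside the sequence that was inserted.

There are three possibilities worth considering:

- A retrotransposon, such as an endogenous retrovirus or L1, is likeliest. The 45 bases will match many places in the genome. Other sequence missing from the reference can look the same if it ends in a short repeat.
- A copied piece of chromosome 2 would give a unique match, with extra depth over the donor segment in carriers.
- A processed gene copy would match exons, perhaps with reads joining one exon to the next.

The quickest test is to assemble the clipped tails and the mates of reads anchored beside the chromosome 7 site, then search them against Dfam and the whole rat genome. Look also for a second stack clipped in the opposite direction within about 20 bases. A target duplication of around six bases suggests a retroviral element, while a longer one with a poly(A) tail suggests L1 machinery.

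At the bench, put both primers in unique chromosome 7 sequence, about 300 bases either side, and run long-range PCR with enough extension for 10 kb. Use a homozygote if you have one, because the short normal allele can outcompete the insertion and make a heterozygote look wild type. In parallel, pair the appropriate flanking primer with one inside the actual clipped bases, facing back towards it. Sequence that product, then combine all three primers as your genotyping assay. Sequence across the chromosome 2 site too, which should match the reference.

If the PCRs fail, use inverse PCR or sequence one carrier with long reads at 15 to 20x.

Once you have the whole insert, splice it into the reference and remap. The split reads should disappear from both chromosomes in carriers. If they persist, suspect an assembly error or another variant.

Finally, see whether your interval includes Krt71, a known curly-coat gene on rat chromosome 7. If the insertion lies in or near it, check splicing and expression in skin with growing hair.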